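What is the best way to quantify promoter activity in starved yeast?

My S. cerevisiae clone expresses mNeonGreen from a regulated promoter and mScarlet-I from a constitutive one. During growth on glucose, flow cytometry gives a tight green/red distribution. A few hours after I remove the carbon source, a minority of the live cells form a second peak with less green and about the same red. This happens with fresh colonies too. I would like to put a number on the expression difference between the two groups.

You need a different readout to tell whether there is an expression difference at all. Losing green while retaining red after carbon removal points first to a drop in intracellular pH, which is severe in only part of a clonal culture.

You may have seen similar pKa values listed for these proteins. In yeast, use roughly 5.4 for mNeonGreen and 4.0 for mScarlet-I. The emitting fraction is approximately 1 / (1 + 10^(pKa − pH)), so a cell at pH 5 could read about threefold low with no change in either protein's abundance. No culture-wide correction factor can repair that, and an inverted color scheme simply inverts the error.

**The essential change is to express mScarlet-I from your regulated promoter and normalize it to forward scatter.** Here is the full procedure.

1. Build that reporter and establish that a known inducer still works, as fluorophore replacements can alter the response.
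2. Keep only single cells without buds. Calculate red pulse height / FSC-H for each, letting size approximate overall expression capacity.
3. Subject a constitutive version of each protein to identical starvation. Look for red that scales with FSC-H and a unimodal red/FSC-H histogram. Two peaks from constitutive green would show that your pattern needs no special promoter behavior.
4. Coexpress pHluorin2 with the red reporter, and take its violet-excited/blue-excited green ratio. Acidic cells have lower values. This strain must lack mNeonGreen, which would contaminate the measurement.
5. Collect samples near four and eight hours. Assign cells to pH groups with a two-component Gaussian mixture, then compare their red/FSC-H values.

That comparison gives you the number you wanted. Interpret it with some care, since size misses some expression variation and the groups also differ in growth. The quenching explanation rests on pKa values and control behavior rather than direct proof, so do run step 3 in your own strain.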